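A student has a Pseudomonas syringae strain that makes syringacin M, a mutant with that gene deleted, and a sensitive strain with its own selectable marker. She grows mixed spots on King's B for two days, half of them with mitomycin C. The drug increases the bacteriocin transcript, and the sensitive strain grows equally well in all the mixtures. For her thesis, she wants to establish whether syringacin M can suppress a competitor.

She should dry the mixed cultures once they have grown, then let the survivors regrow on fresh medium before counting.

**Question 1. Why should this succeed where induction did not?**

A bacteriocin must leave its producer to act. Syringacin M has no known dedicated lysis gene, so extra transcription probably leaves the protein trapped. Drying induces the gene only mildly, but it kills most producers and liberates the protein, probably from those dying cells. The competitor's disadvantage becomes visible as the population recovers.

**Question 2. How should she run the experiment?**

She washes overnight cultures, dilutes them to OD600 0.01 and makes two 1:1 mixtures, sensitive plus producer and sensitive plus mutant. She pipettes 5 µL onto 6 mm paper discs lying on King's B with a 0.5% agar overlay containing 1 mM CaCl₂, then incubates for 16 hours at 28°C.

Next she places the discs in a bare, lidless dish inside a sealed container of saturated MgCl₂, at about 33% relative humidity, for 4 hours at room temperature. Control discs of both mixtures remain moist. The dried discs go unrinsed onto new calcium overlays at 28°C until 48 hours after spotting. She then counts both strains on selective plates, having also sacrificed replicates immediately before and after drying.

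**Question 3. What would make the result convincing?**

Suppression equals log10(sensitive CFU with mutant / sensitive CFU with producer). It should be around zero for moist discs and positive for dried, regrown ones. The mutant is essential because water loss also kills sensitive cells.

She should expect roughly one producer in a hundred to survive drying, and change its duration if survival is very different. Producer and mutant should rebound equally. Since the method rests on one strain pair, hers could differ. If nothing appears, she can test release by immunoblotting cell-free washes of dried and moist discs for tagged bacteriocin.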